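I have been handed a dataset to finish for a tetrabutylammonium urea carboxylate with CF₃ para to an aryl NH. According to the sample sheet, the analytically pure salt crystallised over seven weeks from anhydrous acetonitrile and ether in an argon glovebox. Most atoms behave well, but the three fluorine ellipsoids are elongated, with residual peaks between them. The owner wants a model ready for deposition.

If I rushed this out with one orientation, I would leave real density unexplained and probably report C–F bonds artificially shortened by motion. The group needs a better description.

Do I have reason to doubt its identity first? In a basic salt with this substitution pattern, aryl CF₃ can become COOH over weeks in aqueous ethanol. The evidence is slender, but with that history I would look for a planar carboxyl group and get a mass spectrum of the liquor. These seven weeks, however, were spent in anhydrous solvents under argon. Hydrolysis needs water, so I can go ahead with ordinary rotational disorder.

1. I will finish refining the ordered atoms and check the cation's butyl chains, so that errors elsewhere do not muddy the map.

2. I will assign the existing fluorines to one part and the three intervening peaks to a second part on the same carbon.

3. I will refine their occupancies as x and 1 − x, starting with x near 0.6.

4. I will restrain all six C–F distances to be similar, and do likewise for the F···F distances within each orientation. I expect bonds near 1.33 Å and F–C–F angles near 106°.

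5. I will begin with isotropic fluorines, then make them anisotropic with rigid-bond and similarity restraints if the data allow.

6. After convergence, I will check that the difference map is flat, the ellipsoids are reasonable and the minor occupancy is meaningfully above zero. If that occupancy collapses, I will return to one orientation and describe the motion.

7. I will confirm the charge balance, run the usual validation, and record the occupancies and restraints in the deposition file.

The synthetic formula stays, and I see no need to request extra analysis from the owner.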